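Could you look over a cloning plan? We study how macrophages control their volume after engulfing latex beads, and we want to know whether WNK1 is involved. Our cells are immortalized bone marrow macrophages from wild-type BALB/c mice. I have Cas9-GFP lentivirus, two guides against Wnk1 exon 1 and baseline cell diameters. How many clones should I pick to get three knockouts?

Change the parent line first, because yours will probably return only wild-type and heterozygous clones. WNK1 restrains the NLRP3 inflammasome, and immortalized nulls are thought to die by pyroptosis during cloning, although that death is inferred. Your size measurements should not need the inflammasome, so edit macrophages lacking NLRP3, ASC or caspase-1. Expect roughly one null in five, and screen 30–40 clones by sequencing and immunoblotting. Take controls from the same parent. If you later need the pathway intact, delete floxed Wnk1 with Cre and assay without cloning.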